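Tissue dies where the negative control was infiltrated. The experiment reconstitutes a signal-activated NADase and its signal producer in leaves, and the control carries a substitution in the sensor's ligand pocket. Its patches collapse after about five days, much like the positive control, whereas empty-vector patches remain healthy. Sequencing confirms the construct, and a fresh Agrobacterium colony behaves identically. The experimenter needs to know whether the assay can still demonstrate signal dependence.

Suspect a gain-of-function allele. A sensor domain may be what keeps the enzyme quiet, so disrupting it can unleash activity. In Nicotiana benthamiana, unstimulated Bacillus cereus ThsA causes only mild NAD+ loss, whereas its pocket mutant R371A can be lethal alone. Moving the substitution elsewhere in the pocket is unreliable, because other changes there can also activate it.

1. Leave out the producer and infiltrate the mutant next to wild type in eds1 leaves. This is the decisive comparison. Add patches of catalytically dead enzyme (N112A for this ThsA), empty vector and a constitutive NADase.
2. Set up the same panel with an active producer, and again with its catalytic-glutamate mutant. For ThsB, use an activated version with glycines replacing part of the BB-loop, since the native protein needs phage.
3. Use an initial OD600 of 0.4 for each construct, holding the total at 0.8 with empty vector. Reduce the producer until it neither lowers NAD+ nor kills by itself. This can take an OD below 0.01.
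4. Harvest for NAD+ and protein around 40 hours. Track ion leakage from the third day and assess death on the fifth or sixth. Green tissue can still be partly depleted.
5. Compare samples with similar protein amounts. A mutant that outstrips wild type in depletion without producer is autoactive. It qualifies as merely signal-blind only when basal activity is not elevated and active producer changes nothing. If NAD+ has bottomed out, express less enzyme before deciding whether it responds.
6. Put the pocket and catalytic mutations in one construct. Both depletion and death should disappear.

The assay can still demonstrate signal dependence through wild-type enzyme paired with active versus dead producer. Let the catalytically dead enzyme serve as the NADase-negative control. The evidence for this fault comes from one overexpressed ThsA in one plant species, so repeat these checks whenever the ortholog or host changes.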